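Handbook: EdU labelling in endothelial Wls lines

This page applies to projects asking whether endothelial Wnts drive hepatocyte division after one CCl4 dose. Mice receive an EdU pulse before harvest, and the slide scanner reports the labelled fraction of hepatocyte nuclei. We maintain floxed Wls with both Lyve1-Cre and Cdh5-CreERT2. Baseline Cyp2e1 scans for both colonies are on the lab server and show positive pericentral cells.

1. Choose the inducible colony. Mice lacking endothelial Wls beforehand can escape detectable injury despite Cyp2e1 staining, so low EdU could mean nothing needed replacing.
2. Give mutants and Cre-only controls CCl4 before their three daily tamoxifen doses, so damage begins with zonation intact.
3. Record day 2 ALT/AST and necrosis for every genotype. Markers cannot predict protection, since other zonation mutants retain some or all susceptibility.
4. Compare EdU only between similarly injured groups, because cell loss drives division.
5. Bleed earlier too when piloting, because limited evidence leaves transient injury possible.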